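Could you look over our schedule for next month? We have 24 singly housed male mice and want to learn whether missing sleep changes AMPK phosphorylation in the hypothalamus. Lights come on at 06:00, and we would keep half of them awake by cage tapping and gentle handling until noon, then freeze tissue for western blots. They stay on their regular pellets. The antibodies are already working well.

AMPK responds to fuel shortage, and your mice could shed some 5% of their weight by noon with pellets in reach. Their eating might also stay level or more than double. Experience differs across labs, so rehearse before committing tissue.

1. Take noon weights on two quiet days and after a practice deprivation. Judge each mouse against its own average, and measure both groups' food consumption, recovering spilled pieces.
2. If handled mice eat more, cap them at control intake or empty everyone's hoppers. Watch weight regardless, because a mouse can eat extra and still run short.
3. If they get lighter, giving sleepers the same ration won't reproduce their deficit. Add undisturbed mice without food from 06:00 to noon, keeping water available. Adjust the fast to give a similar loss and check that they sleep.
4. If numbers permit, offer palatable food to additional deprived and sleeping mice, confirming that it prevents the loss.
5. Freeze all tissue at noon, without refeeding.

A change that sets deprived mice apart from both fed and fasted sleepers, and survives supplementation, is your best candidate for a sleep effect.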